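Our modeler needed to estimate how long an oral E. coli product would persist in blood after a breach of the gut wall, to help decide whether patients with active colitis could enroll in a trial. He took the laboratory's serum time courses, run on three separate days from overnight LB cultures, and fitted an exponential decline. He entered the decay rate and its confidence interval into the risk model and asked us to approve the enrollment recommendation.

All three time courses began with LB cultures, whereas the modeled bacteria come from the intestine. E. coli killed after LB can multiply in serum after glucose minimal medium, so his rate could have the wrong sign. His confidence interval does not capture that possibility.

Before approval, the laboratory should grow the product and controls to matched phase in LB and M9 with 0.4% glucose, omitting rich supplements. Washed cells should go directly into nine volumes of normal or heat-inactivated serum, with counts at zero, one and three hours on separate days.

He should calculate F = CFU(t)/CFU(0) for each condition and, where the trend is roughly exponential, the net rate k = ln(F)/t. The model must allow positive k and use the highest normal-serum value.

Fecal cells appear closer to minimal-medium cultures, though only limited mouse evidence supports this. With enrollment at stake, he should also request the assay on washed, uncultured cells from mice colonized with this strain alone. A positive rate would flag a hazard, but would not itself predict illness in patients.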